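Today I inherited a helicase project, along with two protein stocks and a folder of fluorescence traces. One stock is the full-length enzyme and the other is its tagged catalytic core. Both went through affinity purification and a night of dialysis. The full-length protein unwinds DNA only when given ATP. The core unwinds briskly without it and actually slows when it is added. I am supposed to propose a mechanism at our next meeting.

A rushed answer would claim ATP independence, or blame a nuclease or passive melting, without establishing that the reaction lacked nucleotide. The core might have kept some through dialysis even though the full-length protein did not. Neither its speed nor its inhibition by ATP excludes that.

I will start by reading A260/A280 on both stocks, blanked with their dialysis buffer. Protein alone should give roughly 0.6. If the core is nearer 1, I will keep changing its buffer until the ratio plateaus around 0.6, and use SDS-PAGE to see that it is still intact. A ratio that refuses to fall calls for a nucleic acid test.

The deciding experiment compares old and redialyzed core at matched concentrations, each with and without ATP. If the redialyzed core works only with ATP, carryover is the likely explanation. If it fails either way, I have probably damaged it. If it still works unaided, I will pursue nucleases and passive melting.

The evidence for retention is indirect and may not generalize. For now, my slide will say "unwound DNA without added ATP."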